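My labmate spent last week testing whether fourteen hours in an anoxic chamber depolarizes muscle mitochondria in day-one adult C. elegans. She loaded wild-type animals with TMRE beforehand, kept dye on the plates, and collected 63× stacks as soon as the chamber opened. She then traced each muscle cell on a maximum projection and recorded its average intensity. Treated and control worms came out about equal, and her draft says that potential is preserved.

Averaging over the cell is nearly everyone's first move, but it cannot support this conclusion. Oxygen-starved worms, including wild type, form mitochondrial protein aggregates that stain with TMRE, and projections emphasize them. They may be concealing a real decline.

She should return to individual slices, mask the mitochondria including faint ones, and exclude bright puncta plus a margin of one resolution width, treating both groups alike. She should then report per-worm medians relative to same-day controls, with puncta counts alongside. Repeating this with the puncta left in will show how much they mattered.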